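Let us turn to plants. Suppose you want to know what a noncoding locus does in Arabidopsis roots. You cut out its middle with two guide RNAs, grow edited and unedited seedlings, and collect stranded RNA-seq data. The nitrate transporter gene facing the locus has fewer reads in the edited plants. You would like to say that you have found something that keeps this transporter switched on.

Ask yourself where the polymerases stop now. Your cut may have removed stop signals on either strand while leaving promoters, even unannotated ones, working. Transcription could then run backward through the transporter and may depress it, which a gene count would never reveal. So display each strand's coverage in edited and unedited roots, spanning both neighboring genes, and magnify the weak signal. Does an RNA that used to end within the cut now reach the transporter? Then you have shown what this allele does, and the locus's normal job remains unknown.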